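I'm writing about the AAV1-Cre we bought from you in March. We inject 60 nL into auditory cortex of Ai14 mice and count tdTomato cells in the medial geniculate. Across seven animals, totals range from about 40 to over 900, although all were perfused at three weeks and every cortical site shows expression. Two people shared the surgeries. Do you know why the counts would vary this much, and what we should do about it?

The likeliest cause is variation in injection placement or delivered volume. Ai14 responds to very little Cre, so cortex can look well labeled after a dose too small to label much thalamus.

- Split the counts by surgeon and plot them against injection position, depth and spread. Standardize on the best sites, measuring depth from the pia.
- Partial clogs and backflow matter at 60 nL. Confirm meniscus movement, inject at 20 nL/min, and wait 10 minutes.
- If counts fell with surgery date, suspect storage. Use undiluted, single-use aliquots kept at −80 °C, and send us the lot number if the decline persists.

The medial geniculate also projects to auditory cortex, and AAV1 travels retrogradely, so these counts mix retrograde and transsynaptic labeling. For a purely anterograde readout, count the inferior colliculus in the same brains.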